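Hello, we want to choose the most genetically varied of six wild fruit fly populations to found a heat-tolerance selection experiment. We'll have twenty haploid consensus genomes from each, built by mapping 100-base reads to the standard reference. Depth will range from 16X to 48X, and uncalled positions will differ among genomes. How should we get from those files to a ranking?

The consequential choice is what to leave out when making uneven records comparable. If the pieces most easily lost are also the informative ones, tidying removes the signal. Cultured mouse intestine offers an example: it sheds its tiny surface projections overnight, and these can carry the whole detectable gene response, so the remaining tissue yields good RNA but appears unresponsive.

Your easily shed pieces are the variable sites, which fail calling most often. Keeping only positions present in all 120 genomes would discard most variation and rank populations on reference-like sequence. Ignoring depth won't do either, since shallow genomes look too alike, probably because divergent reads map poorly and callers favour the reference. You could pass over your best founders.

So put the threshold on genomes, and accept gaps. Calculate each pair's differences per jointly called site, counting invariant sites too. Plot each genome's distance to the reference against its depth, find where the rise levels off, and rank populations by average pairwise distance among genomes above that point. Expect something near 25X, but trust your own curve. For a population with fewer than two qualifying genomes, use only its diversity relative to equally shallow genomes from a well-sampled population.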